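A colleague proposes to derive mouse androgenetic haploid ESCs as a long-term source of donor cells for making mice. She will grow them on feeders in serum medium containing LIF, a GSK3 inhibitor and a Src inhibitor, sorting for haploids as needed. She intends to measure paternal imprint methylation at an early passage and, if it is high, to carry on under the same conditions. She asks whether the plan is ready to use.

Move the cells permanently to serum-free N2B27 after one or two passages, however good the early methylation looks. Under the proposed conditions, H19 and IG-DMR methylation is high at first and declines later, along with birth rates. Her single test would therefore approve a culture that goes on to deteriorate.

The opening stage should stay, because outgrowths begun in N2B27 cannot be passaged. She should plate zona-free blastocysts in DMEM with 15% fetal bovine serum, nonessential amino acids, nucleosides, β-mercaptoethanol and glutamine. The replacement medium is DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX. Both need 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF, and the feeders and sorting continue. In C57BL/6 and B6D2F1 lines this holds both imprints to about passage 60, and it is the starting point for similar strains.

She should also freeze an early tested stock and repeat bisulfite sequencing of both regions about every ten passages and after editing or cloning. With those amendments, I would approve the plan.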